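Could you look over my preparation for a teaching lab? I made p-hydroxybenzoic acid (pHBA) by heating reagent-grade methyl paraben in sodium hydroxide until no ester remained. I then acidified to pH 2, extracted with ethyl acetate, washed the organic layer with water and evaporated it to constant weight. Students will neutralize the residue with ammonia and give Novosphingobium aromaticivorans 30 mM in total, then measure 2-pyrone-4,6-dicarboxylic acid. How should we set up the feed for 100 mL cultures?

Your workup is suitable, and the students can neutralize the residue directly. Extraction at pH 2 becomes a problem with alkaline biomass liquor, whose assorted acids can follow pHBA into the solvent and raise the ammonia demand roughly fourfold. That is when you would extract near pH 5.5 and back-extract into water to avoid an inhibitory feed. You started from a single pure ester, so that mixture of acids was never present. The methanol and sodium chloride leave during separation, washing and drying.

1. Weigh 0.414 g of residue, or 3 mmol, for each culture.
2. Suspend it in water and add ammonium hydroxide to pH 7. Expect to use about one equivalent.
3. Make up to 10 mL and filter-sterilize.
4. Add it to the glucose-containing culture in three equal portions, finishing at 100 mL. Let each portion be consumed so that pHBA remains below 20 mM.
5. Compare moles of product with moles supplied.

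The feed adds only about 30 mM ammonium, comfortably short of the roughly 100 mM at which conversion begins to decline.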